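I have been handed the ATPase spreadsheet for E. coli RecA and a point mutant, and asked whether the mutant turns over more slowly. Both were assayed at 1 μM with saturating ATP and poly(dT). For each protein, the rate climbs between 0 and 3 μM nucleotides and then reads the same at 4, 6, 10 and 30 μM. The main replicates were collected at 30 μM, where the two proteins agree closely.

A quick comparison would wrongly clear the mutant if surplus DNA had dragged wild type below its best rate. That can happen with human RAD51, whose activity crests near three nucleotides per protomer and then drops. These RecA measurements cover that region, however, and both curves rise and stay level. The rates at 30 μM really are maximal.

I will use the replicates as they stand, divide by protein concentration and give the mutant-to-wild-type ratio with its uncertainty. My answer is that turnover shows no detectable reduction under these conditions.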